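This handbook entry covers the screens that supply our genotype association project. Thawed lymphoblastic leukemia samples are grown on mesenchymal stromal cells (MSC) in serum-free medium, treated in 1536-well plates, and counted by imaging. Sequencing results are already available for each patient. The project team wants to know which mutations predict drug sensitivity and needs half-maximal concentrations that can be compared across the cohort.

Leukemia cells delivered in fresh medium can lift the stroma into uncountable clumps. The resulting potency errors can hide or mimic genetic associations.

1. Seed separate MSC dishes six days before thawing. Three days later, at about 70% confluence, rinse with PBS and switch to screening medium to condition it.
2. Plate washed MSC in 4 µL of fresh screening medium the day before thawing, which avoids a medium exchange.
3. At thawing, centrifuge the conditioned medium to remove loose MSC, and immediately suspend the leukemia cells in it undiluted. Do this for every patient, because detachment is unpredictable.
4. Gently add 2 µL to the existing medium. One third conditioned medium reduces detachment without evidently shifting drug responses.
5. Dose after 24 hours and image 72 hours later. Inspect cocultures both times, since stroma-only wells will look normal.
6. Repeat strongly detached screens before testing associations, because some failures persist.

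Supporting evidence is thin, so first confirm with several samples that fresh and conditioned media give matching potencies wherever both layers hold.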